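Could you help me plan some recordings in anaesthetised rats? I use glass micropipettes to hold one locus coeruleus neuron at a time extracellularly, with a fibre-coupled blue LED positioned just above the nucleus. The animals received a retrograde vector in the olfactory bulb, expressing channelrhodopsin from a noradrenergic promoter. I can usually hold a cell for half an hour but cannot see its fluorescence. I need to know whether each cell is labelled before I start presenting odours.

The spikes you will see arise when photocurrent charges a slow membrane to threshold. A strongly expressing cell gets there in milliseconds, while a weak one takes much longer and fires at variable times. Retrograde delivery tends to give weak currents, so requiring locking to brief flashes would forfeit something like a third to a half of your excited cells.

Such locking is normally required to rule out excitation through neighbours. Activating noradrenergic cells, however, appears to inhibit the untransduced cells around them. You should therefore accept a neuron even when it needs 0.1–1 s of light.

Try this sequence on a few cells, then settle the parameters.

1. Advance while testing with light, so that you notice silent neurons. Take a two-minute baseline, and look for a broad spike and a burst followed by silence when you pinch the opposite hindpaw.
2. Measure the LED output beforehand, aiming for about 20 mW. Give twelve 1 s pulses at 20 s intervals, extending the interval if firing has not recovered.
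3. Count spikes during each pulse and in the second before it. A consistent increase (paired permutation test, p < 0.01) with the same waveform makes the cell tagged. This step decides its identity.
4. Score no change or inhibition as untagged if nearby cells on that track responded. Use ambiguous only when isolation, consistency or illumination is in doubt. Untagged cells may still innervate the bulb.
5. Run twenty pulses at each of 5, 20, 100 and 200 ms, separated by 3–5 s. Note latency, jitter and spike probability, and keep the tag however poor they look.
6. Afterwards, stain for dopamine β-hydroxylase. If other cell types express the opsin, return to strict timing. Repeat the illumination in rats without opsin to detect artefacts.

The supporting data are sparse and other laboratories have had mixed outcomes, so this may not transfer to your rig. Check a few slow cells by colliding spontaneous spikes with antidromic spikes from the bulb.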